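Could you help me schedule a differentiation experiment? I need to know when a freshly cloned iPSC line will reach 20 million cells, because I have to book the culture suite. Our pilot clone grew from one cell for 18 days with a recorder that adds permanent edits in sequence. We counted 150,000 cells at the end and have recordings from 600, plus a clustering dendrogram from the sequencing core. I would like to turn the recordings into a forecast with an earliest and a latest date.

An ancestor in these recordings can carry only the leading edits that all its descendants share. A few misplaced cells in your dendrogram can therefore make ancestors look almost unedited, and so very old. That may explain why keeping a UPGMA topology and refitting its branches with an editing model can inflate growth twofold or more. Your forecast goes as 1/r, where r is net growth, so you could book the suite for halfway through the expansion.

First, return to the tapes and estimate the tree's shape and dates together in SciPhy under BEAST 2. Fix the origin at 18 days, give each tape its own editing rate, and allow unequal insertion probabilities. A thousand cells takes around a fortnight, and a random subset should be quicker but less precise.

If the booking cannot wait, make a UPGMA tree from distances that respect edit order and stretch all branches by 18 divided by the root height. Fit a birth-death-sampling model without altering those times. Pad the resulting window, because it ignores tree uncertainty. Node dates may also be early, and I would distrust this shortcut if the tapes filled quickly or editing slowed.

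Second, leave the sampling fraction free, then repeat with it set to 600/150,000 = 0.004. Imposing the counted value can shift r, and the fitted value is best read as an effective parameter.

Third, record r, birth minus death, with its interval. Check that exp(18r) is near 150,000 and that ln(2)/r resembles your usual doubling time. Do both even if you let growth vary over time. How large these biases are in iPSCs is unestablished, so resolve any mismatch before booking.

Finally, calculate ln(20,000,000)/r, or about 16.8/r days from cloning, at both ends of the interval. This assumes that growth stays exponential and the new clone behaves like the pilot.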